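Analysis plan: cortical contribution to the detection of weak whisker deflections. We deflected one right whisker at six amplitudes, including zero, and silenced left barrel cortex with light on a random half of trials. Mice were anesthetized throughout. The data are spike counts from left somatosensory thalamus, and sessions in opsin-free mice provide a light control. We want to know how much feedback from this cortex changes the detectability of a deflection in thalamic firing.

An animal's detection reports reflect both sensation and willingness to answer "yes." Silencing one hemisphere can shift that willingness, so behavioral studies need contralateral, ipsilateral and bilateral conditions. Findings differ among labs, and such studies should check that the bias cancels bilaterally.

Our mice are anesthetized and make no choices, so there is no report to bias. We will therefore compare light-on with light-off trials as usual. For each neuron and amplitude, we will calculate the area under the ROC curve for stimulus versus blank counts, then summarize paired differences by mouse.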